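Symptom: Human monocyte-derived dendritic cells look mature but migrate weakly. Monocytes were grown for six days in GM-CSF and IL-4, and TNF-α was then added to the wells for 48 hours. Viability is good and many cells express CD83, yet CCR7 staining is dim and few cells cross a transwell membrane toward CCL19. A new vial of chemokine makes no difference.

Adding TNF-α to the existing culture is customary, but it leaves behind IL-4, which suppresses CCR7, chemotaxis and T cell stimulation. Even 1 ng/mL lowers CCR7, so replacing part of the medium is unlikely to be enough. Collect all the immature cells, pellet them and wash two or three times in plenty of cytokine-free RPMI. Culture for 48 hours in fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4. Evidence is limited, so confirm the fix by maturing one donor's cells both ways.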